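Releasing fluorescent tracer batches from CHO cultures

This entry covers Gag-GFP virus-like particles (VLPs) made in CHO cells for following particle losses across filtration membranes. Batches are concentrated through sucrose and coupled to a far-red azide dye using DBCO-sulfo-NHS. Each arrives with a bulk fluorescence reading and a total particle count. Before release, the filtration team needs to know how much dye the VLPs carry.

1. Count GFP-positive and total particles, and calculate f = 1 − VLPs/total. This estimates the share of extracellular vesicles, which co-purify and can take nearly all the dye even as a minority.
2. Determine mean dyes per particle, M, subtracting a reaction without DBCO to exclude adsorbed dye. A high M alone never justifies release.
3. Label vesicles from mock-transfected CHO cells to obtain their dyes per particle, E. This is the deciding control, because a common parent cell does not ensure equal reactivity. Match vesicle concentration, reaction conditions and culture history, since history alone can shift labelling roughly twofold.
4. Calculate dyes per VLP as (M − fE)/(1 − f), with propagated errors. This removes the vesicle contribution, provided that mock vesicles are representative.
5. Check independently by imaging. Report the fraction of GFP spots with a dye peak within about 200 nm, and compare their dye brightness with that of dye-only spots.
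6. Withhold the batch if both checks point to vesicles, because its far-red signal would trace vesicle losses.

The evidence for this imbalance comes from one HEK293 system, so CHO material needs its own measurements.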